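Liquid chromatography with tandem mass spectrometry is supposed to measure one chosen compound in a crowded extract. For a minor form of microcystin, however, isomers can match the target's mass, retention and commonly monitored fragments. They are added to its total unless fragments that distinguish them are measured.

Protein sizing has a related limit. An assembly of six subunits can leave a column at the position expected for four, since elution also reflects shape and dissociation. Both methods can agree with an expectation because they cannot distinguish it from the alternative.

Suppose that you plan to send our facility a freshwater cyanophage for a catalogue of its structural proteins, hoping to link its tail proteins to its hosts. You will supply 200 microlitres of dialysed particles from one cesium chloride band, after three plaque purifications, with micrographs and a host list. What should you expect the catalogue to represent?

Your sample is defined by traits that different particles can have in common, and sorting by such traits collects them all under one label. Your band is the equivalent of the analyst's peak, and a second phage would be the isomer. The catalogue will represent everything in that band, so you could pair one phage's tail protein with another's host.

Three purifications don't exclude this. Genomically different phages that look the same can accompany each other through picking and banding, and recur in single plaques. The chemistry above doesn't explain that persistence, and its frequency is unknown.

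Before submitting, sequence nuclease-treated particles from the same stock. Assemble de novo and send us every viral contig, including those with low coverage. If you find several complete genomes, screen fresh single-plaque lysates with specific primers for each, then propagate and resequence any bearing one marker. Until the contents are established, label both proteins and hosts as those of the stock.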